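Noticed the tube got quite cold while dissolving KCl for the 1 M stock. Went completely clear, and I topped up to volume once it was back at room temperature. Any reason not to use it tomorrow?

No, it's fine to use tomorrow. KCl absorbs heat as it dissolves, and making a 1 M solution typically cools the water by about 4 °C, or more if you start with less than the final volume. You also did the right thing by letting it return to room temperature before topping up.

Keep it tightly capped at room temperature, where it will be stable for months, and invert it several times before use so that the top-up water is fully mixed in. If it's going onto cells, pass it through a 0.22 µm filter into a sterile tube.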